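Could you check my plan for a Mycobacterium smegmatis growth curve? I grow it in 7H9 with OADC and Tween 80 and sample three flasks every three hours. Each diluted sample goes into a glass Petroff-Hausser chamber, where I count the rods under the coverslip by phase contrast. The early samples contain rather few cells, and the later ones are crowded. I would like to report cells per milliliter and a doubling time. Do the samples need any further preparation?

Your preparation is suitable as it stands. Microscope counts from mycobacterial broth become misleading when a drop is dried, heat-fixed and taken through acid-fast staining. Albumin and heat hold the smear poorly, and UV-C after heating is needed to keep it from rinsing away. You count a suspension in a chamber that is never rinsed between loading and reading, so that loss cannot occur and UV would add nothing.

1. Mix each sample well and check that clumps are dispersed.
2. Adjust the dilution until individual rods are easy to distinguish. Early samples may need no dilution.
3. Count a few hundred cells where practical, across two chamber fillings, using a consistent rule for cells touching grid lines.
4. Divide the count by the volume examined in milliliters, then multiply by the dilution factor.
5. Plot the natural logarithm of concentration against time for each flask, and fit the straight portion. The doubling time is ln(2) divided by the slope.

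Report the mean and spread across your three flasks.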